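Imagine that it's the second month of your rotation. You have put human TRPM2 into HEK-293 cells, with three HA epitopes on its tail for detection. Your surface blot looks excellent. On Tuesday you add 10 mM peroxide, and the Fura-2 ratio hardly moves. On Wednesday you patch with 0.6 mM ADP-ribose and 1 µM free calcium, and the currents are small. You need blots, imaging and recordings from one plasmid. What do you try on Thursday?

A surface band tells you where a channel is, and it cannot tell you whether that channel opens. Human TRPM2 with three HAs on its C-terminus arrives at the membrane having lost nearly all its peroxide response and much of its current. We suspect that the tail upsets NUDT9H, a domain needed for gating, though we don't know whether length, charge or shape is to blame.

You'll be tempted to transfect more DNA, but that just makes more impaired channels. So on Thursday, order mutagenesis primers. Put a stop right behind the first HA, and sequence to see that the other two are beyond it. That change brings most of the function back.

I say "most" because the recordings behind this advice are few. Check it yourself against untagged and mock cells. Repeat the peroxide imaging, patch at 0.2 and 0.6 mM ADP-ribose with calcium held constant, and compare peak current divided by capacitance. Then make sure you can still see the surface band. If it's faint, load more protein and leave the tag short.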